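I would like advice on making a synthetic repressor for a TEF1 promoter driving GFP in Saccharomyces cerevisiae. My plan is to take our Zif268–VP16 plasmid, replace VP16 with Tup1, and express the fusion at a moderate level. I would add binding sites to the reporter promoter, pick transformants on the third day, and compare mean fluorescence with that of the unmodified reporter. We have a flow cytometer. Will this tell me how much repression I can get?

A hasty reading of that third-day plate could blame a failed transformation when the repressor itself is at fault. Zif268–Tup1 can leave transformants too small to pick for over a week, even at moderate expression, although Zif268–VP16 is tolerated. Tup1 on TetR allows normal colony growth, so the binding domain is the main thing to change.

I think the likeliest explanation is that Zif268 carries Tup1 to stray genomic sites and turns off genes required for growth. I would give up that view if a version unable to bind DNA, present at the same level, stunted colonies just as badly.

1. Fuse Tup1 to TetR. One workable arrangement is a centromeric plasmid with the HAC1 promoter, which is about tenfold weaker than TEF1.

2. Insert four tet operators into the TEF1 promoter driving GFP.

3. Transform that reporter strain with the repressor plasmid and, separately, with empty vector. Compare colony sizes at three days.

4. Measure both on the cytometer, along with cells lacking GFP for background. Divide the background-subtracted fluorescence without repressor by that with repressor, and expect a ratio above 100. Use the operator-bearing promoter in both strains, since comparing against the unmodified one would mix repression with any effect of the insertions.

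5. Look at the distribution, because a mean hides escaping cells. Expect a little under a tenth to stay brighter. They may have lost the plasmid, though finding that sorted bright cells still carry it would turn me toward uneven repressor expression.

6. Grow a parallel culture with tetracycline, for which 50 µM is a working dose, and confirm that fluorescence returns across the whole population.

Keep your Zif268 plasmid for activation, and build this repressor as TetR–Tup1.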